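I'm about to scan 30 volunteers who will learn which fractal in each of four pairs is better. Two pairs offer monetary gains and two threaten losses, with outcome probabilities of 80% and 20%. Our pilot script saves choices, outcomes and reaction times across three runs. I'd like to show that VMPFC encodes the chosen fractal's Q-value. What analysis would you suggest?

Change the script first, because it omits confidence, which rises with chosen value and could explain the same VMPFC activity. Before each outcome, have volunteers report their chance of having selected the better fractal, from 50% to 100%.

Let that rating and chosen Q-value modulate one cue regressor in the same GLM, without serial orthogonalisation. Z-score both per person and run, pooling gains and losses, so their coefficients are comparable. Within an independent VMPFC region, test each coefficient and their paired difference. Claim value coding beyond confidence only if Q-value remains significant.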